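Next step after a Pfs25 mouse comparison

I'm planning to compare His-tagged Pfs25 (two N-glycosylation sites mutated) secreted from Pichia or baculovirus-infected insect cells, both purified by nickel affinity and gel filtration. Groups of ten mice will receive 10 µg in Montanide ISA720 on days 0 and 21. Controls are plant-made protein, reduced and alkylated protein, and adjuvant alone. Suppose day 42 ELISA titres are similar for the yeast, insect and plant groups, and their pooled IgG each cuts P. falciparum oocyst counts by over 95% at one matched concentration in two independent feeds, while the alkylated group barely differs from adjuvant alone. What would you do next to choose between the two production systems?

I'd first ask what this feeding result can distinguish. A single-concentration feed is suited to sorting blocking antibodies from inactive ones, and it can rank them only if they lie on the sloping part of the dose-response curve. These pools are at the ceiling, where a severalfold potency difference could hide. Similar ELISA titres don't settle that, because they also count non-blocking antibodies.

Next I'd consider the protein. Nickel affinity and gel filtration work well for soluble proteins with one stable fold, but they select only for tag and size. Pfs25 has eleven disulfides, so mispaired monomers could travel with correct ones. The failure of the alkylated control shows that the fold matters, while the strong blocking shows that both hosts supply enough correctly folded antigen at this dose. Any remaining heterogeneity mainly affects usable yield and consistency.

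I also wonder about sugars, since removing N-glycosylation sites doesn't stop Pichia adding an O-linked mannose or two. To matter, these would have to disrupt or cover the blocking epitopes on much of the protein. That is unlikely with such small additions on only some molecules, especially when the yeast group blocks strongly. I'd record them by intact mass, without counting them against yeast.

So I'd accept both as working immunogens and next titrate the existing IgG pools side by side, using perhaps five threefold dilutions from the tested concentration, with plant IgG as the reference. I'd compare the concentrations giving 50% and 80% oocyst reduction, per total IgG and per Pfs25-specific IgG. Alongside that, I'd compare a few batches for purified monomer yield, conformational antibody binding, stability and cost. A clear, reproducible potency advantage would favour that system. If the curves overlap, as I expect, I'd choose on manufacturing, which will probably favour Pichia unless its yield of homogeneous monomer is poor.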